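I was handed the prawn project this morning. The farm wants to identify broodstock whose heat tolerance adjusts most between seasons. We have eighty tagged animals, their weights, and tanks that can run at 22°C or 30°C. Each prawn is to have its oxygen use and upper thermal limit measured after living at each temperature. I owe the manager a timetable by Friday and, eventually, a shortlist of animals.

My habit would be to start half at each temperature and swap after a month, but that cannot cancel an effect that lingers in only one direction. Killifish can keep about a degree of extra tolerance, and a lowered metabolism, a month after warm acclimation and testing, whereas cold leaves no obvious mark on warm readings. If prawns behave similarly, my shortlist would favour whichever animals happened to start cool.

So I will run all candidates at 22°C first, then give them four weeks at 30°C, measuring oxygen use before each heat trial. I will rank them on warm minus cool tolerance. Controls held at constant temperature should expose changes from time or retesting.

I don't know that prawns share this pattern, so I will send some spares through in reverse and compare orders at each temperature, with confidence intervals. A gap only at 22°C would point to carryover. If space forces candidates into both orders, I will allow six to eight weeks after cooling, check for a plateau in fresh spares, and rank within orders.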